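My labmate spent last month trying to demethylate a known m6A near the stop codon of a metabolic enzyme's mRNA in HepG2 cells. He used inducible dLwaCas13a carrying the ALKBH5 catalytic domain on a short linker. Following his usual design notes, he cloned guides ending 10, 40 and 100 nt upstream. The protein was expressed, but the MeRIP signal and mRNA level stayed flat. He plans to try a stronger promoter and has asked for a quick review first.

Redesign the guides so that they lie over the methylated adenosine before changing the promoter. All three present guides miss it, and with this editor a miss of even a few bases can abolish activity. Leaving the site exposed is a reasonable instinct, as ALKBH5 favours single strands, and full-length ALKBH5 on dCas13b can reportedly work from far away. The isolated domain on dLwaCas13a behaves differently. Its weaker general RNA binding may be the reason, although how it gets at a covered base is unexplained.

He should label the site 0 and make a spacer that is the reverse complement of positions −14 to +13, after checking that those 28 nt are unique. One or two more windows, shifted but still spanning 0, are worthwhile because the best placement is unsettled. The guide 10 nt upstream can stay as a likely negative control. The sharp cutoff has been examined at very few sites, so that comparison will show whether it applies to his.

He should also confirm that the editor is cytoplasmic if he hopes to see relief from YTHDF2-mediated decay. A nuclear version can demethylate without increasing the mRNA level.

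After about a day of induction, he should replace MeRIP with SELECT, a site-specific elongation and ligation qPCR. Subtracting the Ct of an unmethylated position on this transcript from the site's Ct gives ΔCt, and induced minus uninduced gives ΔΔCt. The guide yielding the largest 2^(−ΔΔCt) is the one to keep, since more product reflects less methylation. He should anticipate only partial loss, which a MeRIP peak containing several marks can obscure. Any close neighbour needs a separate measurement.

Finally, he needs a non-targeting control and the winning guide paired with the inactive H204A fusion. If he goes on to reader RIP, only an input-normalised decrease larger than the H204A decrease supports demethylation as the cause, because the guide occupies the reader's site.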